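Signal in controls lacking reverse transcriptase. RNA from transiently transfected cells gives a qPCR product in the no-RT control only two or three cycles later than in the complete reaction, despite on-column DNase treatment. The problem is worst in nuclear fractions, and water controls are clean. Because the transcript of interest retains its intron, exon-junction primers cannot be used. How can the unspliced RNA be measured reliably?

Residual plasmid is almost certainly responsible, contributing roughly 12 to 25% of the signal, and it needs more thorough digestion.

- Treat eluted RNA in solution, using 2 units of TURBO DNase for up to 5 µg in 50 µL for 30 minutes at 37°C. Add fresh enzyme, repeat and repurify.
- Reduce carryover by transfecting less reporter and extracting nuclear fractions with acid phenol, avoiding the interphase.
- If signal persists, digest with DpnI before DNase and use an amplicon spanning its sites, since it cuts bacterially methylated plasmid.

Aim for a no-RT gap of at least seven cycles, corresponding to under 1% DNA, rather than subtracting background. Failing that, use a tagged RT primer with a tag-specific qPCR primer, or identify the unspliced RNA by size on a northern blot.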